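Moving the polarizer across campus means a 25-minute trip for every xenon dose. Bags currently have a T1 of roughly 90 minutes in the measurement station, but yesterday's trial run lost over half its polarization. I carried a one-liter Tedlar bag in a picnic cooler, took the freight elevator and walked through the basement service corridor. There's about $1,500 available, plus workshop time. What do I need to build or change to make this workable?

Build a battery-powered holding-field carrier and change the route. A 90-minute T1 should cost only about 24% in 25 minutes. The extra loss most likely came from carrying the bag in Earth's field past elevator steel and electrical equipment, where gradients and near-zero fields relax xenon quickly.

- Wind a solenoid about 25 cm across and 60 cm long, with two layers of 1 mm enameled copper wire. A fused 12 V battery will give roughly 1.3 mT at 0.6 A, for a few hundred dollars altogether.
- Secure the bag centrally, use plastic clips, and keep the battery away from the bore. Add a current indicator and check the field with a gaussmeter.
- Avoid the elevator and service corridor, even if that takes slightly longer. Switch on before loading and leave it on until the bag is out.

Test with three bags, measured before and after 25 minutes: one in the station, one in the stationary carrier, and one taken on a round trip. Each should retain about 75%. Extra loss while stationary points to field uniformity or a leaky bag admitting oxygen. Loss only in transit calls for another route or a mu-metal shield, a good use of the remaining budget.

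Dispense just before leaving, and plan on needing a third more starting polarization to cover normal decay.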